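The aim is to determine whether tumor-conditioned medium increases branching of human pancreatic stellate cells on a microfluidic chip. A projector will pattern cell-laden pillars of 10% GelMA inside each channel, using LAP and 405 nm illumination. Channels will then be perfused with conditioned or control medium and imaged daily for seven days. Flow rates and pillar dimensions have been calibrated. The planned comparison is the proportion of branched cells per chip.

Patterning can itself determine this outcome. Even mild illumination of LAP can be lethal to stellate cells, with radicals the suspected cause. An unbranched cell may therefore be dying, and a raw branching proportion would confound survival with response to the medium.

Both groups will accordingly spend their final two hours before harvest in 5 mM pH-neutral N-acetylcysteine at 37 °C. Three PBS washes will precede detachment so that free scavenger does not inhibit pillar formation. Loading and exposure will follow promptly. Settings will start at 0.1 mg/mL LAP and 660 mJ/cm², calculated as irradiance at the channel in mW/cm² times seconds, and will be kept as low as the required stiffness allows.

Because this protection is incomplete and unverified under perfusion, preliminary chips will be run with and without it. Substantial death will trigger gel-free controls with LAP, light, both and neither.

The final analysis will use day 7 live/dead images to report viability and branching among living cells separately. Protected cells may form networks in control medium too, so only branching above that baseline will be attributed to tumor factors.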